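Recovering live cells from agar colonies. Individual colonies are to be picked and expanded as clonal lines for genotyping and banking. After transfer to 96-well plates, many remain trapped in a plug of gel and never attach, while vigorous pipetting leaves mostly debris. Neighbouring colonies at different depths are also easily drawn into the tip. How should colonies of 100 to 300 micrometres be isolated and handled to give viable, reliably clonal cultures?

Pick each colony in very little gel, clean it in a drop of medium, and dissociate it enzymatically. Trypsin won't digest agar, so the plug needs opening first.

Under a dissecting microscope, focus through the full depth and choose well-isolated, unstained colonies. Use a pre-wetted P20 tip with a bore wider than the colony, set to 2 to 3 microlitres, and depress the plunger before entering the gel. Expel into medium, tease off the agar with two fine needles, and pass the colony through a second drop, checking that it is alone. Change tips between colonies.

Transfer to 30 microlitres of TrypLE or Accutase for 5 to 10 minutes at 37°C, then pipette gently five to ten times. Small clusters are fine and often survive better. Dilute to 200 microlitres in a 96-well plate with complete medium, ideally one-third filtered conditioned medium, and change it once cells attach. If attachment remains poor, try collagen coating. Don't melt the gel, as even low-melting agarose needs lethal temperatures.

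For future plates, seed strained single cells sparsely, aiming for 20 to 30 colonies per six-well well. Methylcellulose over an agar base makes recovery easier because it washes away, although colonies can drift.

Pick twice as many as you need. Picking alone can't guarantee clonality, so reclone important lines by limiting dilution before final genotyping and banking.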